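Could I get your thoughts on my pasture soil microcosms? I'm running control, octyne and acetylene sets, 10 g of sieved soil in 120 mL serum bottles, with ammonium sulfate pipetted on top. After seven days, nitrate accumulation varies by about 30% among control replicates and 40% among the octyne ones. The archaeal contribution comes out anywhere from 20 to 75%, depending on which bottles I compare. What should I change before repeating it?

Change how you add the ammonium first. Pipetting it on top creates wet, ammonium-rich patches that differ between bottles, which would explain scatter even in the controls. Spray it onto one thinly spread batch of soil, mix thoroughly, then weigh out the bottles. Aim for 50 to 100 mg N per kg at about 60% of water holding capacity.

The next suspect is variable background nitrate, common in pasture because of urine patches. Preincubate the mixed soil for a week before amending, and extract five portions at time zero. Scatter at that point implicates mixing or extraction, while scatter appearing later suggests moisture or aeration. Keep the soil loose and air the bottles every two or three days, restoring the inhibitors each time.

Pilot this with five controls, aiming for variation near 10%. If only the octyne bottles remain noisy in the full run, replace the septa and check your gas dosing. If everything stays noisy, use shaken slurries for 24 to 48 hours, accepting that these give potential rates.

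Finally, use five or six replicates and calculate the share from treatment means, since pairing individual bottles exaggerates the range. Subtract the acetylene mean from both the octyne and control means, divide the first result by the second, and bootstrap a confidence interval. You can do that with your current data too.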